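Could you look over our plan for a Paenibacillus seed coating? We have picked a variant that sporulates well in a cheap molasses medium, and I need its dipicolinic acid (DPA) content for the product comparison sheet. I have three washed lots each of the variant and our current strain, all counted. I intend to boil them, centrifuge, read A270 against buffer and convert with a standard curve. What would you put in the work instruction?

Above all, require an unboiled control from every lot. Your curve would count any absorbing substance as DPA, so even spores containing almost none could match your current strain. This is known from a couple of mutants of another species. Whether it happens in Paenibacillus is uncertain, and these steps will tell you.

1. Prepare two tubes per lot, each with roughly 2 × 10^7 spores in 1 ml. Incubate them for an hour, one boiling and one at 37°C, and centrifuge.
2. Report each supernatant's A270 and the increase due to boiling. Two high, similar values suggest interference or leaked DPA.
3. Combine 10 µl of each with 115 µl Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes and measure fluorescence (270 nm excitation, 545 nm emission).
4. Calibrate in that buffer, avoiding phosphate, which suppresses the signal. Within the linear range, multiply the boiled-minus-unboiled concentration by extract volume and divide by spore number.

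Put the terbium figure on your sheet once you have shown that a DPA spike is recovered.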